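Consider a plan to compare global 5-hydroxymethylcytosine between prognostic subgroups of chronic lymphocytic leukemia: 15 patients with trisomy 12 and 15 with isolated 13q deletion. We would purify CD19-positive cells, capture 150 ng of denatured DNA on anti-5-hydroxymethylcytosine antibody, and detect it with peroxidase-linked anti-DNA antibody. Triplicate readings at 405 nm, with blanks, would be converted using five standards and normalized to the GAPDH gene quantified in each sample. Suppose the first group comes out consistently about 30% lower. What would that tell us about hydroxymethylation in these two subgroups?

Your final number is a ratio, so it helps to follow both parts. The numerator comes from DNA fragments captured through their 5-hydroxymethylcytosine and then detected as DNA. Fragment length therefore affects the signal, but it would have to differ systematically by subgroup to produce this result, which is unlikely with uniform extraction and denaturation.

The denominator is meant to represent how much DNA you loaded, but GAPDH lies on chromosome 12, at 12p13. Cells with trisomy 12 carry three copies, while cells with isolated 13q deletion carry two. The extra chromosome adds only about 2% to the DNA per cell, so 150 ng from a fully trisomic sample contains nearly 50% more GAPDH copies. Dividing by that makes identical hydroxymethylation look about a third lower.

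Not every purified cell will be trisomic, so the size of the error depends on the clone. Roughly, a trisomic fraction of 60% gives an apparent fall of 22%, and a fraction of 90% gives 30%. CD19 purification removes most of the normal cells that would have diluted the effect. Blanks, standards and triplicates would all look fine, because the GAPDH measurement is accurately reporting the extra copy.

A consistent 30% reduction would therefore not show that trisomy 12 cases have less hydroxymethylation. It is about what the normalization alone would produce, and the likeliest reading is that the two subgroups have similar global levels. Look first at the values before GAPDH normalization, where I would expect most or all of the gap to disappear. Then normalize to fluorometrically measured DNA, or to several reference loci away from chromosome 12 and the other regions often altered in this disease, including 13q, 11q and 17p. You can also check whether the apparent deficit tracks each patient's trisomic fraction by FISH. Only a difference that survives the new normalization should be interpreted biologically or linked to prognosis.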